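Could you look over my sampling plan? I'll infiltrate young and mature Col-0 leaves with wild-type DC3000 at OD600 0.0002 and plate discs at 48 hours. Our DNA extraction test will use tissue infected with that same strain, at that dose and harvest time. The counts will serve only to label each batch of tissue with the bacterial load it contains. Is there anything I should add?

Your plan is fine. Trouble arises when equal wild-type counts are read as equal resistance: in Col-0, wild-type DC3000 can miss an age difference that a coronatine-deficient mutant reveals. That result varies between labs, so anyone comparing resistance should check both strains in their own plants.

Your labels, however, need only the wild-type load at one dose and time, which is exactly what you're measuring. A mutant would add nothing to them. Go ahead with wild type alone, and record mean log₁₀ CFU/cm² with a confidence interval for each batch.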